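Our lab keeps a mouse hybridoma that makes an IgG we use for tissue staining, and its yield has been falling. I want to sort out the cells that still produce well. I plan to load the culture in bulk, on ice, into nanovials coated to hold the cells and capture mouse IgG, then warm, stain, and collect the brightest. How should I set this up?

A nanovial captures any IgG that reaches it, whichever cell made it. Even on ice, your producers can label nanovials holding non-producers during loading. Mix about 25 µg/mL of unconjugated anti-mouse IgG into the washed, chilled cells before combining them with the nanovials. After loading, rinse it away cold on a strainer so that it cannot compete for the real signal. Warm for about 30 minutes, since saturation hides the best producers. These are starting values from plasma cells, so try a time course and check that blocking dims empty nanovials while sparing the bright population.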